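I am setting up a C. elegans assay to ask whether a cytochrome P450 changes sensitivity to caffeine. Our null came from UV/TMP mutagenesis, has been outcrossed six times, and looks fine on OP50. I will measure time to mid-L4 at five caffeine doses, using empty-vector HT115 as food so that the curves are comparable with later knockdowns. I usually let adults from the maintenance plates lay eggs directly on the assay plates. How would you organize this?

The usual course is to trust six outcrosses and go straight to dosing, but that leaves the line untested on the assay food. RB2355 shows the danger. Its background mutation in the copper importer gene *chca-1* has little effect on OP50, yet makes development take about twice as long on HT115 without RNAi. Something similar could distort your caffeine curves.

1. Replace the egg lay with bleached eggs. Adults carry OP50 across, and even 1% in the lawn can hide the defect. Without caffeine, time the original stock, your line and wild type to mid-L4 on OP50 and empty-vector HT115. Run three replicates of over 50 animals and allow at least five days.

2. Add an independent allele, preferably a CRISPR deletion in your wild type. This is your most informative control. If it grows normally and yours lags, consider using it instead.

3. To keep your allele, outcross and isolate several homozygous lines. A mutation at recombination fraction r persists through n selected meioses with probability (1 − r)^n. Your six leave about 2% for an unlinked site, but 74% for one 5 cM away.

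4. Retest each line on pure HT115, holding siblings on OP50. Accept those that carry your allele and match the independent one. Delay in all of them does not exclude linkage.

5. If they stay slow, try 10 µM copper chloride as a diagnostic only. Rescue points to copper deficiency. Identify the gene by mapping, sequencing and transgenic rescue, then select recombinants by typing both loci.

6. Now set the observation window. Compare each dose or knockdown with the same genotype on untreated empty-vector plates, and confirm effects in both alleles.

The evidence comes from one stock, so yours may be fine or have a fault unrelated to copper. A delay shared by both alleles and rescued by the P450 gene belongs in your baseline.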